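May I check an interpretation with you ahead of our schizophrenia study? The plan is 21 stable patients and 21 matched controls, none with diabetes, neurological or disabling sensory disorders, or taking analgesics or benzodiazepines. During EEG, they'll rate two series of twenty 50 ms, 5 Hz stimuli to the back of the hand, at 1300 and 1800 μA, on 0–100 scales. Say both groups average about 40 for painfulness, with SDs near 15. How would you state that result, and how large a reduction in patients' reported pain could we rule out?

The comparison concerns reported pain at fixed currents, so the first consideration is whether those currents provide comparable input to both groups.

Reduced touch sensitivity in patients could make the same stimulus feel different. However, diabetes, neurological disease and disabling sensory disorders are excluded, and electrical stimulation excites nerve fibres directly, bypassing the touch receptors. Ratings near 40 also indicate stimuli well above detection threshold. To conceal a real reduction, a sensory difference would have to raise patients' ratings by a matching amount, whereas impaired sensation would be expected to lower them. Subtle differences might bear on mechanism, but they would not invalidate a comparison of reported pain.

Skin preparation, electrode gel and sweat alter contact impedance, and antipsychotics can alter sweating. With a current-controlled stimulator operating within its voltage range, this mainly changes the voltage required. Identical electrodes and preparation leave little reason for a group bias of several rating points. Ordinary medication remains part of the population being described, so the conclusion applies to stable patients as treated.

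The means lie well away from either end of the scale, and the calculation is straightforward. Taking 15 as the SD of participants' mean ratings, the standard error of the difference is 15 × √(2/21), or 4.6 points. With 40 degrees of freedom, the 95% confidence interval is ±2.02 × 4.6, or about ±9.4 points.

The result can be stated as follows: “Painfulness ratings were similar in stable patients and controls, with a mean difference of about 0 points (95% CI −9.4 to +9.4).” This rules out an average reduction greater than about 9 to 10 points, roughly a quarter of the control mean or 0.6 SD, for these stimuli. Smaller reductions remain compatible with the data.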